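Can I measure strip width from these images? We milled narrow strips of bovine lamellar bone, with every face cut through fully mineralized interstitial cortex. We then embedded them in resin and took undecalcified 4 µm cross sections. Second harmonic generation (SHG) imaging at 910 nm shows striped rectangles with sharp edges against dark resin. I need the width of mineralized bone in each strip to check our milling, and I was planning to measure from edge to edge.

Yes, measuring from edge to edge is appropriate for these strips.

The SHG outline can mislead at a forming surface in a thin, undecalcified section. There, deep unmineralized osteoid can appear brighter than adjacent mature bone despite having far fewer fibrils, possibly because mineral attenuates the signal. The outline then lies beyond the mineralization front, and finding that front requires registration to a mineral map of the same section.

Your faces were all cut through fully mineralized cortex. They carry no osteoid seam, so collagen and mineral end together at the cut, and you have no need for a mineral map.

Check the pixel calibration and make sure the detector is not saturated. Draw intensity profiles perpendicular to the faces, and place each boundary by a consistent rule, such as halfway between the resin background and the local bone signal. Average several widths per strip, skipping folds and chipped edges. Also confirm that you sectioned squarely, because an oblique cut can exaggerate the width.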